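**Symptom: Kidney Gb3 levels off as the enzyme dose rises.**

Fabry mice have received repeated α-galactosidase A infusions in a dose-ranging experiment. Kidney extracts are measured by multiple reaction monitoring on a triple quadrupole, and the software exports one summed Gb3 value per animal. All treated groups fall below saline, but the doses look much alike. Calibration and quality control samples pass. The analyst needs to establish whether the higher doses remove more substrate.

**Likely cause:** The sum includes mono- and di-hydroxylated Gb3, which the enzyme hardly lowers in mouse kidney. This creates a floor, roughly half the untreated total, that flattens the dose response.

**Remedy:** Export the individual transitions. Confirm that they cover zero, one and two extra hydroxyls across about C16–C26, including unsaturated species, and reinject if any class is missing. With sodium adducts, check peak identities, because a quadrupole cannot distinguish a hydroxylated species from the potassium adduct of its non-hydroxylated counterpart.

Fix the panel using pooled saline and treated extracts. Normalize to internal standard and protein, then sum by class within each mouse. **Compare doses on the non-hydroxylated sum**, using geometric mean ratios with confidence intervals. Tabulate every class and the total as percentages of saline.

**Verification:** The hydroxylated classes should stay nearly flat across doses. Check this, since the supporting evidence is sparse and comes from male mice. If non-hydroxylated Gb3 is already at wild-type levels throughout, extend the series downward. A plateau in the total does not by itself prove poor delivery.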